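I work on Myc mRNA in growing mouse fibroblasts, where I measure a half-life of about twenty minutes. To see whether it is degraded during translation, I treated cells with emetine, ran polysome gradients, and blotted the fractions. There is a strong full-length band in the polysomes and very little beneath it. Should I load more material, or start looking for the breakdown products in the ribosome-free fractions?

Blots like yours arise because transcription constantly replaces full-length mRNA, while each decay fragment exists only briefly. Even substantial decay on ribosomes can be nearly invisible, and loading more leaves the proportions unchanged.

Stop the supply first. Add actinomycin D to 5 µg/mL and wait one half-life, here twenty minutes. Leave it in, add emetine to 100 µg/mL, and harvest ten minutes later. The wait costs about half the full-length signal but raises the share of molecules partway through decay.

Run your gradients and probe both ends of the coding region separately. Shortened polysomal species seen only with the 3′ probe support 5′ to 3′ decay behind ribosomes.

The evidence for this enrichment is qualitative and comes mainly from one fly reporter, so also try a ten-minute interval and emetine alone. Keep whichever gives the best ratio of fragments to full-length RNA with adequate signal. Check that actinomycin D leaves your polysome profile unchanged, and do not read the enriched fragments as steady-state levels or decay rates.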